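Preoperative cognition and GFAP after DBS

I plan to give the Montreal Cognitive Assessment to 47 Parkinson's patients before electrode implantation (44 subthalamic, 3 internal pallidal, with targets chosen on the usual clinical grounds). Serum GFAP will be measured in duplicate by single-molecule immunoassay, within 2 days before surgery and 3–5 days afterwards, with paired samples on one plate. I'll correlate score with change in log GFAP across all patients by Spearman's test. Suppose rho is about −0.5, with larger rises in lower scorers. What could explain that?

GFAP is an astrocyte protein that reaches the blood when electrode insertion injures tissue. The change in log GFAP measures each patient's fold rise, and Spearman's test asks whether those rises rank with cognitive score.

A rho of about −0.5 in 47 patients is unlikely to be chance (p below 0.001). A plausible explanation is that lower scores mark a more vulnerable brain. Older age, more advanced neurodegeneration or small-vessel disease could leave astrocytes more reactive, or the blood–brain barrier leakier, so that similar surgery releases more GFAP.

Surgical target might seem a rival explanation, because cognitively impaired patients are often steered towards pallidal electrodes. However, only three patients have them. Even if those three had the lowest scores and the largest rises, with no relationship among the other 44, the expected rho would be only about −0.18. Target cannot account for your result.

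You could report that poorer preoperative cognition is associated with a larger early astroglial injury response, with greater tissue vulnerability as the proposed mechanism.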